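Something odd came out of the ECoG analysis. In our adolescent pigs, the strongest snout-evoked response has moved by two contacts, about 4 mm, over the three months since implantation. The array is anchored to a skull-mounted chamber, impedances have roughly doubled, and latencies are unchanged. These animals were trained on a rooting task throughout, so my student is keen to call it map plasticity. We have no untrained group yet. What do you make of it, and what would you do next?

My best bet is that the array has moved relative to the cortex. It is fixed to a skull that thickens and remodels in adolescent pigs while the brain grows little and tilts relative to the bone, so a few millimeters in three months is plausible. Uneven fibrosis comes second, since it fits the doubled impedances and can displace the apparent peak. Plasticity is third, and unchanged latencies don't separate these.

1. Compare whole maps over time, including any responses unrelated to the task. A common shift suggests movement, whereas selective snout expansion with stable neighbors favors plasticity. If you have only snout data, map another input the array covers now. Check the direction too. Over the rostral gyrus in young Yucatans, cortex tends to pass under the lateral rim of an opening, so a peak moving laterally would fit growth, though your breed or site may differ.
2. Plot each contact's amplitude change against its impedance change and spontaneous signal power. If the old peak contacts deteriorated most, suspect encapsulation. Exclude bad channels, re-reference, and use the response centroid.
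3. Locate the contacts relative to the sulci, using CT registered to MRI if the implant permits, and compare with implantation images. Otherwise, document the array in place at necropsy before lifting it.
4. If the shift survives those checks, add age-matched, implanted, untrained animals with identical stimulation and anesthesia, since maturation can also change maps.

For future implants, photograph the array against the vessels and leave cable slack so it can travel with the brain. For now, your student can report a shift in peak response on the array, but not plasticity.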